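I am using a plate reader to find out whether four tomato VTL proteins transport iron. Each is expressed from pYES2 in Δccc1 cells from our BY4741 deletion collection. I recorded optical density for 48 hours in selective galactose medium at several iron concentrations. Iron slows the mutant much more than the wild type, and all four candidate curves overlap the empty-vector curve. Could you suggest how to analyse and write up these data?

A quick write-up would call these proteins inactive, when you have shown only that they do not rescue BY4741. Your reader measures the same growth rescue as a spot plate, and a VTL can give none in BY4741 while giving visible rescue in DY150, a W303 derivative. Extra wells and better curve fitting leave the host unchanged.

1. Obtain DY150 Δccc1 and transform it separately with each candidate, empty vector and Arabidopsis VIT1. Add a VTL known to complement if you can, and give the wild-type parent empty vector.
2. Find an iron concentration that separates the controls in liquid, since the dose used in agar may not transfer.
3. Record growth with and without added iron, subtracting matching cell-free blanks.
4. Compare each candidate with the empty-vector mutant, allowing for partial rescue.

Support for the strain effect is slim, so run your existing transformants alongside to see whether it applies to these proteins. For now, describe the curves as inconclusive because VTL rescue can depend on background.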